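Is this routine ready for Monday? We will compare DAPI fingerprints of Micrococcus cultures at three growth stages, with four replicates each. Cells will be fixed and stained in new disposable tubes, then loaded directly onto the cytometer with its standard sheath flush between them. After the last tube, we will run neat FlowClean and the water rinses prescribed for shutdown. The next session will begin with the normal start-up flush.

Best answer: Strong cleaner and cells share some plumbing here, so it is fair to ask whether they ever spend time together. Remnants of a wash can alter a specimen that is left standing in them. That is probably why neat or 10% FlowClean can distort fingerprints in automated stainers, where each sample incubates in a chamber that has just been washed and rinsed twice. Those systems call for a 1% solution between samples.

Your cells, however, incubate in new tubes that have never held cleaner, and FlowClean enters the instrument only once the day's measurements are over. The opportunity for that damage is missing. The dilution also isn't meant to replace maintenance cleaning, so go ahead on Monday and use the cleaner neat at shutdown as prescribed.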